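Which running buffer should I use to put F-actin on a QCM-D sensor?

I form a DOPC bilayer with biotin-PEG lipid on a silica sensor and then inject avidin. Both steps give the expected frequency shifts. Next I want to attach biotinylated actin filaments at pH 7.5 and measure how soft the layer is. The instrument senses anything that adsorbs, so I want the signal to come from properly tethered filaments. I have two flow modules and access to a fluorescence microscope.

Most people would reach for 0.5–1 M KCl, reasoning that it removes electrostatic adsorption while biotin binds regardless. On avidin, that may leave you with hardly any layer to measure. Avidin is positive at pH 7.5 and actin is negative, and their attraction helps deliver filaments to the binding pockets. Once it is screened, filaments can hover without being captured.

Use 50 mM KCl with your present surface. If you change the protein, reconsider the buffer too. Native streptavidin is acidic and calls for 0.5–1 M, while neutravidin works at either 50 mM or 1 M.

1. Prepare the bilayer with about 0.1 mol% biotin-PEG lipid. Use phalloidin-stabilised filaments with biotin on one monomer in six.
2. Saturate both sensors with avidin and rinse. Block one with free biotin as your specificity control.
3. Record baselines in the loading buffer, since changing salt itself shifts the signals.
4. Introduce 10–100 nM actin gently, handling it with cut tips. Concentrated actin tends to land in clumps.
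5. Give each addition about ten minutes, and continue to a plateau. Two to five additions are typical.
6. Flush with five to ten module volumes at the loading salt concentration.
7. Compare the sensors. If the blocked one holds substantial actin, repeat with neutravidin.
8. Confirm that the layer survives in your final measurement buffer, because attachment to avidin can respond to later salt changes.

It is also worth preparing a matching coverslip with fluorescent filaments. Attached ones form still lines in TIRF, whereas dots may turn out in widefield to be filaments waving from a single anchor. Hovering above sparse avidin-bound actin means you should lower the salt before adding more. Above a dense layer, it indicates saturation.

The support for these pairings is mainly qualitative microscopy at the two salt extremes, without proof of biotin specificity. For anything in between, run a short salt series with blocked controls.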